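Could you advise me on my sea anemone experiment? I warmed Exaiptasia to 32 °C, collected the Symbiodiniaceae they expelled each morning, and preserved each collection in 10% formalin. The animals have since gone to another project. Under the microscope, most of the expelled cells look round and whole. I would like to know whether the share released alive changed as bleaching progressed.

Your preserved collections may well answer this, although looking whole does not make a cell alive. Symbiodiniaceae that enter 10% formalin living are reported to keep excluding trypan blue, whereas those already dead absorb it. Mix two parts 0.4% dye with three parts suspension, wait five minutes, and calculate brown/(brown + blue) for each collection. Validation is limited, so begin by fixing healthy and heat-killed anemone symbionts and handling them like your samples, ideally including storage time. Settle for reporting intactness only if those controls cannot be told apart.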